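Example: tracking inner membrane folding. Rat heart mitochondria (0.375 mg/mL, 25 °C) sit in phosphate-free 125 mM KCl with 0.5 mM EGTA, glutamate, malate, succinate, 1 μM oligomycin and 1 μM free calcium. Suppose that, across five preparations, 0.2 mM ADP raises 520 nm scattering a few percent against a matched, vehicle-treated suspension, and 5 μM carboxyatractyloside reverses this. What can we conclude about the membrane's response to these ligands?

ADP and carboxyatractyloside share a target, the adenine nucleotide translocase, which is exceptionally abundant in the heart inner membrane. ADP lets the carrier populate its matrix-facing conformation, whereas carboxyatractyloside locks it facing the cytosol. A signal produced by one and reversed by the other therefore points to this carrier.

The main concern is that scattering also responds to swelling and shrinkage, and a modest loss of matrix water could give a rise of a few percent. That would require net solute movement, however, and little is available to drive it. Adding 0.2 mM ADP changes the osmolarity of this medium by only a few tenths of a percent, an effect that carboxyatractyloside would not reverse. Nucleotide exchange is one for one, and the absence of phosphate limits potassium salt accumulation. Oligomycin also prevents the transition to phosphorylating respiration, with its fall in membrane potential and accompanying matrix contraction. Bulk volume change is therefore unlikely to dominate.

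The permeability transition also deserves consideration, because ADP inhibits it and carboxyatractyloside promotes it. Pore opening in a minority of control mitochondria could make the ADP sample look brighter by comparison. Yet energised heart mitochondria at 25 °C, with only 1 μM free calcium and no added phosphate, are unlikely to open many pores during a short recording. Protection would also appear as a slower decline in scattering, rather than a rise on adding ADP.

The reasonable conclusion is that these ligands produce a reversible structural response linked to translocase conformation and independent of ATP synthesis. The likeliest reading is that ADP rearranges inner membrane folding with little change in matrix volume, and carboxyatractyloside reverses that rearrangement. Scattering does not specify the geometry or extent of the change, so describing the actual crista shapes would require electron microscopy.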